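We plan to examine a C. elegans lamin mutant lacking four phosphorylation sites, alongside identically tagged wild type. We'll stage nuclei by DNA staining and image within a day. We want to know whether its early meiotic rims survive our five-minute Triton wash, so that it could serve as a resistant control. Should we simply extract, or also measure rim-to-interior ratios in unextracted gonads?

Losing track of stripped nuclei is the obvious fear, but your DNA stain will locate them. What catches my eye is a partial defect meeting a severe test, where different underlying states can give one result. Membrane raft proteins, for example, dissolve in warm detergent regardless of how firmly they were associated. Partial lamin mutants can also wash out normally despite defective redistribution, probably because the remaining phosphorylation is enough.

That may happen in yours, but it misleads only someone who infers normal loosening from normal extraction. You are asking about survival in the wash itself. A strain whose lamin dissolves is useless as a resistant control, whatever its ratio.

Simply extract in 0.5% Triton X-100, fix, and express meiotic rim intensity as a percentage of mitotic intensity. Adopt the strain if it consistently retains the signal that wild type loses.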